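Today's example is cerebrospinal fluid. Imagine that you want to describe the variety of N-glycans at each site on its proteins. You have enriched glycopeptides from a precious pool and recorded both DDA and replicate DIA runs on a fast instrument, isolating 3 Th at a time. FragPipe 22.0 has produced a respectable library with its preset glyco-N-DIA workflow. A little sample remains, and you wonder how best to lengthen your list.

Keep that sample in the freezer. Between identification and library export sits a gate that admits only glycans with a UniMod identifier. Feed it more runs or a richer glycan list, and it still turns the others away. You can see this by dividing the distinct peptide-glycan pairs in your library by the number you identified. Be prepared for little more than half.

Now, your windows are so narrow that the spectra resemble DDA spectra, so you can search them without a library. What you need is the true precursor mass and charge, and Byonic works those out from MS1. Give it two precursors per scan, with 10 ppm on precursors and 20 ppm on fragments. Filter each run at 1% false discovery and demand repeat detection.

Would simply telling MSFragger that these are DDA files work? You would get almost nothing. With DIA-Umpire first, expect something like a quarter of the direct result.

The evidence is thin and comes from plasma, so compare routes on your own fluid. And inspect the Y ions, because a confident peptide can still carry a misassigned glycan.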